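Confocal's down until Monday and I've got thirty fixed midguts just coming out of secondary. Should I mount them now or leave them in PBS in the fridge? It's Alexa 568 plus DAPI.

I'd mount them now. Alexa 568 and DAPI will both keep well until Monday, and the guts are better protected in antifade than in PBS, where they can stick together and slowly lose signal.

Finish your washes, typically three of 10 to 15 minutes in PBS with 0.1% Triton, then rinse in plain PBS. Lay out five to ten guts per slide, wick off the buffer without letting them dry, and add about 20 to 30 µl of mountant for a 22 mm coverslip. Use a spacer or strips of double-sided tape so they aren't crushed.

With a non-setting medium such as Vectashield, seal the edges with nail polish and store the slides flat in the dark at 4°C. With ProLong, let them cure for about 24 hours in the dark at room temperature first. I'd choose non-setting if cell shape or depth matters, since curing can flatten the tissue a little.

If you're too short of time to mount them carefully, a few days in PBS at 4°C is also fine. Wash out the secondary, wrap the tube in foil and add 0.02% sodium azide if you have it.

If there's a widefield fluorescence scope free, take a quick look at one slide today, so you know the stain worked before spending Monday's confocal slot on it.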